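A vaccine researcher would naturally assume that cells which barely stain for HIV envelope protein make little of it. Yet a sugar chain can shield one antibody's site on an abundant protein, as antibodies directed elsewhere reveal.

Electron microscopists may see an antibody fragment only on lone envelope subunits, and infer that it breaks the three-part assembly. More probably, neighbouring subunits cover its site while the assembly is closed. Both observers risk mistaking something hidden for something gone.

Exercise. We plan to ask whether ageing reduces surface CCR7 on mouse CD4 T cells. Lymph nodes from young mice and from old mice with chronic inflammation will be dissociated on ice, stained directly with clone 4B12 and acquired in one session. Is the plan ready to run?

Solution. One antibody site is standing in for an amount, and any covering subtracts from its signal. The possible shield here is bound chemokine, which may differ with inflammation. If old nodes contain more, ageing will seem to remove receptors.

The plan needs another arm, because CCL19 in particular can hide surface CCR7 from 4B12. Not every laboratory finds this, so check. Unlike a sugar chain, chemokine can be rinsed off. Before staining, treat half of each sample with ice-cold 0.2 M acetic acid and 0.5 M NaCl, trying 15–60 seconds, and mock-wash the rest. Neutralize promptly and wash twice. If masking explains the gap, old cells should brighten to match washed young cells, whose signal should hold.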